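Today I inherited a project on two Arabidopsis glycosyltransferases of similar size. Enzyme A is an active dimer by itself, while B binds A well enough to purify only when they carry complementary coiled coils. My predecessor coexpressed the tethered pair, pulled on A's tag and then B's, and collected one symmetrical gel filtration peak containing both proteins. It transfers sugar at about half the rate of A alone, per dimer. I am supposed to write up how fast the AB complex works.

My first thought was that B halves the activity. But A pairs readily with itself and needs a tether to hold B. With that imbalance, even two affinity steps can leave a pool that is about half AA. The dimers would coelute, and I would still see both bands. Completely inactive AB mixed equally with AA would give exactly this rate, so composition has to come before the write-up.

1. I will give A and B different fluorescent tags and follow them by gel filtration with and without the tether, to see how strongly AA competes.

2. Most importantly, I will measure the molar ratio R of A to B in the very pool that was assayed, using quantitative mass spectrometry. If it holds only AA and AB, the heterodimer fraction is f = 2/(R + 1). A ratio of 1 means pure AB, whereas 3 means half. I will also look for drift across the peak.

3. If cryo-EM can tell these dimers apart, I will count both before discarding any classes, treating the counts as approximate.

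4. I will look for a mutation that breaks AA and spares AB, as replacing EGFR's dimerization arm does for EGFR/HER2. Our enzymes need their own mutation, plus one that breaks AB as a negative control. Each new preparation needs its own R.

5. I will assay AA alongside the pool and calculate k_AB = [k_obs − (1 − f) × k_AA]/f, where k_obs is the pool's turnover per total dimer. I will carry through the uncertainty in f. The formula assumes independent contributions, which I have not established, so I will compare its answer with the preparation that cannot form AA.

Until then, my draft will give the activity of the preparation and say that the contribution from AA is undetermined. Even the corrected value will describe only the tethered enzyme.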